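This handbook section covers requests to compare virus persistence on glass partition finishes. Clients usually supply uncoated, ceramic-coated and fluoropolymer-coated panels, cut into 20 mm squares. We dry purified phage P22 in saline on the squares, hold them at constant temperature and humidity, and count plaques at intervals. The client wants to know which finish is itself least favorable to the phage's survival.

1. Measure a 2 µL drop's footprint on each finish, because identical drops wet unequal areas.
2. Divide dose by wetted area, never coupon area, because crowded deposits remain detectable longer.
3. Equalize this density by covering equal marked areas with equal doses and volumes, so that beading cannot pass for protection.
4. If liquid retracts or escapes, prepare each suspension at target density × footprint / drop volume. Record doses and drying times, since these will differ.
5. Run a tenfold lower density too, to show how much density alone shifts survival.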